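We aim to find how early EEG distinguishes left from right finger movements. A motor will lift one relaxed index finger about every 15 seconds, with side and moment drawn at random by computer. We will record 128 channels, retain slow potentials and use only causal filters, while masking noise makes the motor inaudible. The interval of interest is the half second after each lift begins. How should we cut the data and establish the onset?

Review: One might fear decoding the response to the motor's sound, but participants cannot hear it. A subtler concern is dating a process by a score that a signal's inertia can also stretch. For that to happen, ongoing activity must help determine when the event occurs. In voluntary movement it does, so aligned epochs collect particular brain states, which stay separable backward over their relaxation time and mimic an early decision.

These lifts, however, are stimuli. The computer ignores the brain's state, and the question concerns the response that follows. Earlier activity, however slow, cannot differ systematically by side. I recommend the standard analysis: align epochs to lift onset, decode at each time point on held-out blocks, and report when accuracy first exceeds a label-permutation threshold corrected for the number of time points.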